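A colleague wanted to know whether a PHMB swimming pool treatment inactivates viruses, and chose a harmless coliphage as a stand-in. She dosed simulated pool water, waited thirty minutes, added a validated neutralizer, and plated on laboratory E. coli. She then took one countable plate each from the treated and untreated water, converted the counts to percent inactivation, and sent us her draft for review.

The percentage is premature. PHMB may gather infectious particles into clumps that each score as one plaque, which neutralizer controls cannot reveal.

She should repeat the exposure three times, sample at several times, and calculate titers separately from consecutive dilutions. Recurring disagreement between dilutions, or rises over time exceeding the untreated water's variation, would suggest aggregation and make inactivation unquantifiable. Choosing the tidiest plate would only hide that.

Even orderly counts establish only plaque loss. Little is known about this effect in coliphages, so she should compare treated and untreated particles by electron microscopy before claiming destruction.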